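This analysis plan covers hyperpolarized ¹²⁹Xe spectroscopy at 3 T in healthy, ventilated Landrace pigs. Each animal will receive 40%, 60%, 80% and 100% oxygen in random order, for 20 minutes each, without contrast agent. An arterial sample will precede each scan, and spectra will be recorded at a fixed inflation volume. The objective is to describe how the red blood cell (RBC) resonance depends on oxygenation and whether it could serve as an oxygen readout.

Every planned setting will leave arterial hemoglobin essentially saturated, and the subjects are pigs. A human saturation curve would predict a flat response. The porcine shift, however, runs in the opposite direction and appears to keep decreasing in hyperoxia. The primary analysis will therefore regress RBC shift on measured arterial oxygen pressure (PaO₂), with an intercept for each animal.

The working expectation is 208.8 − 0.01 × (PaO₂ − 180) ppm over 180 to 390 mmHg, a decrease of roughly 2 ppm. Because support for it is preliminary, coefficients will be estimated afresh and the line compared with a − b × ln(PaO₂).

Time-domain fits will be initialized from the cohort's mean spectrum, with a Voigt membrane component and Lorentzian gas and RBC components. RBC-membrane separation will accompany all gas-referenced shifts. Narrowing with a membrane stable to about 0.1 ppm will count as an RBC response, while parallel movement will suggest a reference effect.

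A PaO₂ predictor will include linewidth and its interaction with shift only if they reduce error in held-out pigs. Conclusions will be restricted to healthy pigs.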